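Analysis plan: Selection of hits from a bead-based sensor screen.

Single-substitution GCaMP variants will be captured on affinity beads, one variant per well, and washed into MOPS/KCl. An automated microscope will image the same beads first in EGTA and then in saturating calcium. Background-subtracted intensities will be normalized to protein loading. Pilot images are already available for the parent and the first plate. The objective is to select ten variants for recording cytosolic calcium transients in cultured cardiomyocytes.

Both imaging solutions will be adjusted to cytosolic pH and 1 mM free Mg²⁺, accounting for chelation. Hits will be ranked by Fsaturated/Fcalcium-free under those conditions, and pilot variants will be reimaged before any is excluded. Magnesium can increase baseline fluorescence severalfold with no change at saturation, and single substitutions can greatly alter that increase. Normalizing magnesium-free scores to the parent could therefore still discard the best cellular sensor. Because support comes from few GCaMPs, rankings will be checked across 0.5–2 mM Mg²⁺ and in cardiomyocytes.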